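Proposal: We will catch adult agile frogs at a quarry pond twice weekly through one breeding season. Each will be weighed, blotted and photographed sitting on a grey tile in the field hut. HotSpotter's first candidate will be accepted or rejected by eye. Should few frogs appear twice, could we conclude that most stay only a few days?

Review: Not safely, because every failure to recognise an animal would count as a new arrival. Image matchers compare light and dark patches whatever their origin, so a glossy, uneven subject that changes shape can look unlike itself. Here, skin bumps and muscles cast shadows even after blotting, while folded legs conceal markings. Some returning frogs will lose first place to strangers, making turnover seem faster than it is.

Please photograph the frogs held underwater, which largely removes gloss and shadows while keeping the leg markings in view. Rinse each one, then have an assistant hold it by the ankles, back upwards, and briefly submerge it in a plain tub of shallow, clean water. The hind legs should be drawn gently backwards, neither twisted nor fully straightened. Shoot square to the back through still water, shaded and without flash.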